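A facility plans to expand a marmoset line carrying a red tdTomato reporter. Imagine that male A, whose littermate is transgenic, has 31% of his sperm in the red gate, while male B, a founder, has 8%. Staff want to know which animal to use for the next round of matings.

Question 1. Do these readings make A the better sire?

No. In EGFP marmosets, a non-carrier with a transgenic littermate can have roughly a third of his carefully gated sperm score positive, exceeding a founder that transmits. The same effect isn't established for tdTomato, but a change of reporter cannot be assumed to prevent it.

Question 2. Would a positive PCR on A's blood or a fresh skin biopsy settle matters?

It would not. Marmoset littermates exchange blood stem cells in the womb, and a sibling's cells routinely make both samples positive in non-carriers.

Question 3. How should the facility choose?

It should begin with the approach used for EGFP. Test sperm DNA for the transgene, checking the new assay with a host gene, wild-type DNA and diluted tdTomato carrier DNA. Flow on the same ejaculate will show whether colour and DNA disagree. Then freeze and thaw cultured skin fibroblasts, reculture for no fewer than 5 days, and run PCR alongside beta-actin. Mate a male with positive results from both sperm and fibroblasts.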